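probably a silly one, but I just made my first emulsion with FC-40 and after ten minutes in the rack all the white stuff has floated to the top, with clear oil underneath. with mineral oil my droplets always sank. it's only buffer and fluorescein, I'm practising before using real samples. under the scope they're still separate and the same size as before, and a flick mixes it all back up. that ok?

Yes, that's exactly what should happen. FC-40 has a density of about 1.85 g/mL, so aqueous droplets float, whereas mineral oil is around 0.85 and they sink. The white layer is just packed droplets, which is called creaming. Since they stay separate, keep their size and redisperse with a flick, your emulsion is behaving well. A failing one would show growing droplets or a clear aqueous layer on top.

When you sample, pipette slowly from the white layer, or flick just beforehand if you want comparable aliquots. Keep the tube capped with some oil left in it, because droplets at the top can dry out, and dilute with oil containing surfactant so they stay stable.

Before using real samples, do one practice run with their actual buffer, incubation time and temperature, since proteins, detergents and heat can change stability.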